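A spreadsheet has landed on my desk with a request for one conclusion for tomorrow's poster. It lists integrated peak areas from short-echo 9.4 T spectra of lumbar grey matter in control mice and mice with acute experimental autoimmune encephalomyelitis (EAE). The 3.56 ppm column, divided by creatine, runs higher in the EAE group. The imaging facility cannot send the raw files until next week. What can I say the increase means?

My brain-imaging habit says myo-inositol and gliosis, but this is lumbar cord, where glycine seems to account for most of that signal. An integral lumps the two together. Provided creatine is steady against water, which I will ask the facility today, the poster can say: "The increase probably reflects glycine, although myo-inositol may contribute." It cannot claim gliosis without something like glial staining.

Once the files arrive, I will check voxel placement and exclude water linewidths beyond about 28 Hz. The essential job is then a fit extending to 4.2 ppm, with both compounds in a basis matched to the sequence. Taking glycine out again should spoil the residuals at 3.45–3.65 ppm. I will count the mice in each group with Cramér-Rao bounds within about 15%. If few qualify for myo-inositol, I cannot say whether it moved.

The word "probably" stays because this assignment rests on thin evidence. Phantoms and a few scans at an echo time near 30 ms would test it, since glycine should remain visible as myo-inositol fades.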